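Around the moult, a shore crab's hormone-storing organs become almost transparent and tear easily. One hormone is concentrated in small patches that dissection can leave behind. The recovered organ then seems to have released its store, while an evenly spread control peptide hardly changes.

My other reading concerned lipid extracts. Washing away fat with hexane also draws ceramides out of the watery methanol that is kept, while phospholipids remain and suggest that all is well. In both cases, preparation discards target without any obvious sign of failure.

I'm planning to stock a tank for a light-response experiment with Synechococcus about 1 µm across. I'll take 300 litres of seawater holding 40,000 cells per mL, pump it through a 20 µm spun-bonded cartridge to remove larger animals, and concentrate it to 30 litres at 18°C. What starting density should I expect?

The tempting calculation follows the volume through a removal step and assumes that the target comes along. But anything that preferentially stays with the waste makes the final amount smaller than that arithmetic promises.

The used cartridge is my torn-off tissue or discarded hexane. The water, like the control peptide or phospholipids, can come through reassuringly while the cells do not. Instead of 400,000 per mL, I should expect something nearer 240,000, and an understocked tank.

That estimate comes from how these filters behave, since the analogies give only its direction. Polymer cartridges at 20 µm can return just 55–65% of 1 µm cells, probably retaining the rest among their fibres. Pleating makes little difference, but 35 µm pleated polypropylene can recover over 90%, as a 5 µm track-etched membrane does. It admits more plankton, which I'll have to check for, and the evidence is limited. I'll start with it, compare it with the membrane using counted culture, and set my expected density from the recovery measured with a full 300 litres of seawater.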